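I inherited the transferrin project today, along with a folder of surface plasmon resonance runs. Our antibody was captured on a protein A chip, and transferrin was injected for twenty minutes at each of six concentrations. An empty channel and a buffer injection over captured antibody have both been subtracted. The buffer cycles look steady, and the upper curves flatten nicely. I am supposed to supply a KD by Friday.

What do those blanks actually tell me? They show only how well unoccupied antibody stays put. Certain antibodies let go of protein A sooner with antigen attached, so my flat stretches could be transferrin arriving while antibody departs. The evidence I know is limited and comes from interferometry, but my capture chemistry is the same.

I'll amine-couple the antibody to another chip, repeat the series, and compare both shapes and constants. Agreement would let me keep the inherited data. If only the captured curves flatten early or sag, I'll report the covalent KD.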